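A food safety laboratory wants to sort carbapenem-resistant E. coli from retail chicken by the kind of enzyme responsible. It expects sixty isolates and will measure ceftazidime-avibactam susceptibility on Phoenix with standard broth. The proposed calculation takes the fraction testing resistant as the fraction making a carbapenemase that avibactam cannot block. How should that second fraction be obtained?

Run PCR for the metallo-β-lactamases (MBLs) NDM, VIM and IMP on every isolate, including the susceptible ones. The reason follows from how a reading arises.

Let p be the fraction making a working MBL, m the share of those reading susceptible, and b the share of other isolates reading resistant. The resistant fraction is then

R = p(1 − m) + (1 − p)b.

Equating R with p treats both m and b as zero. Yet on Phoenix, some Enterobacterales with working MBLs read susceptible, and most of those turn resistant when zinc is added. Nor can m be borrowed, because susceptibility among gene carriers ranges from none to about a quarter between collections, and these food isolates could differ again. R therefore cannot determine p.

Genes can also be broken, so test each carrier for meropenem inactivation that EDTA blocks. List carriers without that activity as unresolved, pending sequencing and a check for a masking serine carbapenemase. Report carriers with demonstrated MBL activity, divided by all isolates tested, as the confirmed fraction.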